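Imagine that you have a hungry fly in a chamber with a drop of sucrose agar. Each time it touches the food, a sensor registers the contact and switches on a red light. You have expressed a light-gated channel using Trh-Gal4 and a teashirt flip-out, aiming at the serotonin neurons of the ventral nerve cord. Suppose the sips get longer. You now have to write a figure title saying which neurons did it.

Most of you would write "nerve cord," because that is what you aimed at. But light acts wherever the channel is, and this cross can also label a few brain cells in the lateral subesophageal and posterior lateral protocerebral clusters, called SEL and PLP. Those SEL cells sit where known sugar-responsive neurons sit, and your fly is eating sugar. The match is only positional, but you cannot dismiss it.

So take several flies of the genotype you tested, stain for the channel's tag and serotonin, and count cells in both clusters. Until you see otherwise, assume they are labeled.

What if brain-restricted activation, using tsh-Gal80, shortens sips? Does that rescue your title? It does not. The two genotypes may share brain cells, and a handful of neurons can push behavior against the population they belong to.

If staining confirms the pattern, write, "Activating nerve cord, SEL and PLP serotonin neurons together lengthens sips in starved flies." To narrow that to the cord, remove the brain expression, verify that it is gone, and show that the effect survives.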